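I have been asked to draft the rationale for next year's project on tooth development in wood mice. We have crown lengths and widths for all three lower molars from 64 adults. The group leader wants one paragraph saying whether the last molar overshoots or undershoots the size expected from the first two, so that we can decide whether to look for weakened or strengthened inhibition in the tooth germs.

The whole project rests on a sign, and that sign could flip between length and area, because widths need not change along the row as lengths do. Neither measure is established as better, so I need both.

For each mouse I'll calculate the departure from the inhibitory cascade, D = (M3 − 2M2 + M1)/M1, using length and then length × width. I'll report each mean with its 95% bootstrap interval. I can write plain "overshoots" only if both intervals are positive, or "undershoots" if both are negative. Otherwise, I'll examine width ratios before we commit to any mechanism.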